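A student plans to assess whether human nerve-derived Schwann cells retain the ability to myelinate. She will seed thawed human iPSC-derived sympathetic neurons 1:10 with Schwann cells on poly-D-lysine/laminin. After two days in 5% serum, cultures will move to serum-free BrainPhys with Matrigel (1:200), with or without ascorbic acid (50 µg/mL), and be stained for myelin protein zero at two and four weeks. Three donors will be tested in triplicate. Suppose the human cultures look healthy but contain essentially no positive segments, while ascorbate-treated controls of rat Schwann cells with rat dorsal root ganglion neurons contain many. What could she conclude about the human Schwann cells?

The neurons in the human cultures are sympathetic. Postganglionic sympathetic axons are mostly unmyelinated in the body, and Schwann cells take their instruction to myelinate from the axon. Thin axons with little neuregulin-1 type III are normally ensheathed without being myelinated, even by fully competent Schwann cells. Neurons derived from iPSCs may also be immature, making a sufficient signal still less likely within four weeks.

This matters because the cultures could look healthy and lack myelin protein zero segments whether or not the Schwann cells retain their ability. Ascorbate and Matrigel support basal lamina formation, but cannot replace the axonal signal. Three donors in triplicate would make the negative result reproducible without explaining it.

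The rat control shows that the ascorbate and staining work with rat cells. However, it changes both the Schwann cells and the neurons, and dorsal root ganglia contain many neurons whose axons are normally myelinated. It does not show that anything could myelinate her sympathetic axons.

She could conclude only that these cells did not myelinate these neurons under these conditions. To go further, she should test both human and rat Schwann cells on both neuron types in the same medium, and confirm that the antibody stains human nerve. If the human cells also failed on axons that rat cells myelinated, she would have evidence of a limitation in the human cells, at least in culture.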